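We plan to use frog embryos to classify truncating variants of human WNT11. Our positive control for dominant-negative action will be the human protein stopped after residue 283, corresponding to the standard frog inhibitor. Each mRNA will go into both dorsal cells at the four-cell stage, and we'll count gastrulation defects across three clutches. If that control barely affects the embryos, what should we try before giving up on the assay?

Your benchmark gets its credentials from a related molecule that ends at the equivalent place. Such credentials are unreliable, since small shifts in a protein's end can alter its abundance, probably by changing stability, and relatives needn't favour the same end. Here the frog reagent is vouching for a human fragment that builds up poorly and acts weakly. You could reject a sound assay, or assume that variants ending nearby must also be weak.

Try other endpoints first. A stop 12 residues upstream makes human WNT11 more inhibitory, despite removing the conserved cysteine, yet makes frog Wnt11b less so. Even a faithful copy with a native ending can thus miss the better position.

Compare 271, 283 and any affordable neighbours, free of extra residues, at equal doses in siblings. Include the frog reagent and full-length WNT11. Measure the human proteins by western blot with a common epitope and a loading control. Change the readout too, because active and inhibitory ligands both disturb gastrulation. Stain for pitx2c, which mainly turns bilateral with excess activity and is more often missing with inhibition. Adopt as your control a truncation that is plentiful and raises the missing class, with 271 the leading candidate.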